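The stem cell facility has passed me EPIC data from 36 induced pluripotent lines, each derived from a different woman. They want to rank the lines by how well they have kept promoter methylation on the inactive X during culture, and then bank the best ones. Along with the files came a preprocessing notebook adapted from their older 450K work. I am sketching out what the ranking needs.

Each line has a different genotype, so a variant under a probe could look like methylation lost in culture. I need evidence that the notebook's polymorphism filter acts on X. A large overall removal count won't provide it, because these lists treat the sex chromosomes inconsistently. If the notebook loads Chen 2013, the cross-reactive file will remove X probes while the polymorphic file removes none.

I'll map the files one at a time onto the EPIC manifest and count unique probes for each chromosome. If the variant file shows nothing on X, I'll replace it with a current annotation that does, preferably examining the five terminal bases and the extension position. For variants above 1% frequency, about 150–180 X exclusions would be normal on the 450K. I must recount for EPIC.

I'll also consider leaving out repeats and cancer-testis promoters, since the latter say little about inactivation. Annotations can miss variants in underrepresented ancestries, so I'll inspect those donors' intensities. The ranking will go out with list versions, thresholds and per-chromosome losses.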